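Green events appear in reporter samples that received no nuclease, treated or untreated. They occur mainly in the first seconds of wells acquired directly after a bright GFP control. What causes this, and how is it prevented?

This is almost certainly carryover. Bright cells from the control remain in the probe or tubing and enter at the start of the next well. To confirm it, run plain buffer straight after the control and plot GFP against time, looking for the same early burst.

Acquire the no-nuclease samples first and the bright control last, with one or two wash wells after any bright sample. Increase the loader's rinse volume or cycles, and dilute the control with nonfluorescent cells. If carryover persists, run the recommended bleach and water clean, then have the probe and tubing checked.

For existing data, exclude the opening seconds with the same time gate on every well, including nuclease-treated wells, where carryover is harder to spot. Rerun any that remain above your usual background.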